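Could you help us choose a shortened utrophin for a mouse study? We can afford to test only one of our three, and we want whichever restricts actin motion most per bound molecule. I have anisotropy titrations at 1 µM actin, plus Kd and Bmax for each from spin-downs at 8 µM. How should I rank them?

Most people would calculate occupancy from those constants, allowing for depletion. However, the constants may not survive dilution for every construct, and overestimating one candidate's occupancy twofold makes it look half as effective.

Before choosing, repeat the spin-downs for all three at 1 µM actin in eight times the volume. Match the anisotropy samples' label, stabilizer, buffer, temperature and titration range. Plot restriction against measured molecules bound per protomer, and rank the initial slopes.

The evidence for this problem is limited, so compare predicted and measured binding for each candidate individually.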